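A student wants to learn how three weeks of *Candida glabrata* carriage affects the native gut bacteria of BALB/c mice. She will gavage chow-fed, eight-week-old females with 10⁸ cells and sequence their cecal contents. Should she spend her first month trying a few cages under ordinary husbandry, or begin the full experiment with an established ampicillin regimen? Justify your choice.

Model answer: One option secures the newcomer's place by altering the community under study. Any such aid changes what the measurement describes, even when controls receive it too.

Ampicillin would raise yeast counts but could eliminate the bacteria that respond to the yeast, so their response would be missed.

She should try ordinary husbandry. In C57BL/6J mice, this dose can persist without antibiotics for 21 days at roughly 10³ CFU/g of cecum. Results are mixed, however: that is one facility's finding, others see clearance within days, and BALB/c mice need their own check.

She should use several cages on plain water, house saline controls separately, and plate undiluted stool throughout and cecum on day 21, detecting down to 200 CFU/g. She can proceed if most mice plateau and stay positive while controls remain negative. Otherwise, she should check inoculum viability and assay sensitivity, and be prepared to find that clearance is real.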